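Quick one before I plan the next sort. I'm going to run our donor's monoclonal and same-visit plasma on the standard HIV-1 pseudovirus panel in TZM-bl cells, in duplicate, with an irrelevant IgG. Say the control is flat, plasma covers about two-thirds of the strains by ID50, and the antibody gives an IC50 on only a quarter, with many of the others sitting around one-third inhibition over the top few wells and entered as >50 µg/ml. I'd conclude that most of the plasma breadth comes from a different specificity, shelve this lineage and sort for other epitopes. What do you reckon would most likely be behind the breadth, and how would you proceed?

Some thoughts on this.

The detail I'd stop on is one-third inhibition across several top wells. An IC50 cutoff treats curves as heading towards complete neutralization, so that missing 50% means weak or absent recognition. A weak antibody should still be climbing at the top, however. A level response suggests that yours has saturated a susceptible fraction of the virus, possibly at quite low concentrations.

Could that be noise or toxicity? One-third inhibition in a single well would mean little, but repetition across dilutions and strains with a flat irrelevant IgG argues against noise or a general IgG effect. A contaminant in the preparation should dilute out rather than plateau. Antiretrovirals could inflate plasma breadth if the donor is treated, but I'd expect them to hit nearly the whole panel.

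Pseudoviruses with one Env sequence still differ in glycan occupancy, glycan processing and conformation, and an antibody sensitive to those differences can neutralize only some of the particles. Your monoclonal may therefore recognize the quarter you scored plus many of the apparent negatives, which could approach the plasma's coverage. Plasma can contain many somatic relatives of that antibody, and members that tolerate more glycoforms, or cover complementary ones, could carry those same strains past 50%.

My best guess is therefore that this same lineage, or at least the same epitope, accounts for much of the breadth. I'd call that more likely than not, especially if the plateau strains are the ones the plasma neutralizes. Keep the lineage and aim the next sort at its relatives, using native-like trimer from a plateau strain. Before sorting, test the plasma on a few of those strains carrying a mutation that removes the antibody's epitope. Falling titres would support that plan, while unchanged titres would give you real grounds to pursue other epitopes.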